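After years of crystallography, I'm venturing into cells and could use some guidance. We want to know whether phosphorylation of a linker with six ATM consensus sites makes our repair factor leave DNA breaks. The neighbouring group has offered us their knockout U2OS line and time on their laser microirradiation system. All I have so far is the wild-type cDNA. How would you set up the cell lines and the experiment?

I would rescue the knockout with GFP-tagged wild type, a six-alanine (6A) mutant and a few partial mutants, then compare how long each stays at laser stripes. Your model predicts that mutants lacking the key sites arrive normally but leave late.

1. Have the linker synthesised with all six SQ/TQ serines or threonines changed to alanine. Order the partial mutants at the same time, changing the best conserved or mapped sites, or each half and an overlapping middle set if none stand out. If the linker also contributes to binding, 6A might fall off without phosphorylation and look normal where a subset would stick. A matching glutamate version is a useful extra, though glutamate often mimics phosphate poorly. Tag the end furthest from known interfaces.

2. Make doxycycline-inducible lentiviral pools and sort for matched, low expression, because excess protein can mask release. Titrate induction against parental U2OS by blot, confirming the knockout alongside. Allow six to eight weeks, and use transient transfection meanwhile to check that tagged wild type is recruited.

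3. Plate on glass-bottom dishes and image at 37°C with CO2. For a 355 or 405 nm laser, presensitise with 10 µM BrdU for 24 hours. Start from your neighbours' settings and use the lowest power giving clear recruitment and a γH2AX stripe.

4. Pilot the timing with wild type, imaging every 10 seconds for five minutes, then every five minutes for one to two hours. Extend this if the signal persists.

5. Compare the lines with and without an ATM inhibitor, such as 10 µM KU-55933 added an hour beforehand. It should prolong wild-type retention with little further effect on a mutant that already lingers. If it holds wild type at the stripe while 6A still leaves, suspect loosened binding. If it blocks recruitment, add it just after the protein arrives.

6. Collect 15 to 20 cells per condition on each of three days, treating days as your replicates. Measure background-subtracted stripe intensity relative to the rest of the nucleus, and compare peak height and time to fall halfway back to baseline.

A mutant can also linger because repair is slow, so follow γH2AX clearance and use FRAP at the stripe to test whether exchange itself is slower. Confirm phosphorylation by blotting GFP pull-downs with a phospho-SQ/TQ antibody about an hour after 10 Gy. That blot is worth doing early, since an undiminished signal in 6A would point to sites outside your linker.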